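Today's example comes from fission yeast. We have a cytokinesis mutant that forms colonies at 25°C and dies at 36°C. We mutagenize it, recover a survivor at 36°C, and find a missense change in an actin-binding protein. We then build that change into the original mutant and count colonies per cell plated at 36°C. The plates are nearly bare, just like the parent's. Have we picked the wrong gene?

A survivor from a screen was selected as a whole genome. Our missense change may supply much of the rescue, with other variants supplying the last bit needed to live at 36°C. Remove those helpers and the cells divide better than the parent, yet still too poorly to form colonies. Both strains score zero.

So we move to where a small improvement can be counted. Plate the parent at 36, 35.5, 35°C and onward until colonies begin to appear. Then plate the parent, survivor and rebuilt strain together at each of those temperatures, and compare them within each one. Half a degree can be enough, although there is no standard offset, so you must find your own strain's threshold.

If independent rebuilt clones beat the parent only at the milder settings, you have a partial suppressor. Also restore the normal base in the survivor, since losing rescue shows that the change was necessary there. You may abandon this gene only if that repair does nothing and the rebuilt strain fails even where the parent is just surviving.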